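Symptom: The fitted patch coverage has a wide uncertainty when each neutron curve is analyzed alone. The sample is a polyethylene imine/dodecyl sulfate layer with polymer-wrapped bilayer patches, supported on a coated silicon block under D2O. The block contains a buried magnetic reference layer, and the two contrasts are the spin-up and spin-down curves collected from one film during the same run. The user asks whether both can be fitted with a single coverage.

Yes, fit them together. Coverage may need to vary between contrasts when they come from different isotopic compositions, because deuteration may change how patches assemble. These curves come from the same film in the same solvent. Reversing the neutron spin changes the scattering from the magnetic layer while leaving the sample untouched.

Share every thickness, roughness and volume fraction, including those of the bilayer and its polymer. Let only the sign of the magnetic scattering contribution differ. Check both sets of residuals, and report one coverage for this isotopic composition.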